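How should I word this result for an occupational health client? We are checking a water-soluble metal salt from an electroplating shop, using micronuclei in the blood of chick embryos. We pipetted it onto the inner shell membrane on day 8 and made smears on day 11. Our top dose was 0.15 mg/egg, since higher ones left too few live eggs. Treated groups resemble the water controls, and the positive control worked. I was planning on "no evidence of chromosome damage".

The figure that jumps out is your top dose of 0.15 mg/egg. When mortality imposes a limit below 1 mg/egg, an unchanged count may only mean that the salt kills day-8 embryos before it can induce micronuclei. Potassium dichromate, a known genotoxin, often slips through this way. Tell the client the result is provisional until you have tried a single application on day 9.

Put your effort into establishing a new maximum dose. One more day of development can allow around double the amount, and sometimes ten times. Take the day-9 range-finder above 1.5 mg/egg if the salt stays dissolved, and pick the highest dose giving at least 40% viability, subject to the usual 100 mg/egg cap. Simply moving your present doses a day later leaves the added tolerance unused.

Next, set up a minimum of three dose levels ending at that maximum, together with water and positive controls. Start as many as 18 eggs wherever you expect deaths. Make smears on day 11 again, and examine 1,000 erythrocytes from each of six live eggs in every group.

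For analysis, calculate √x + √(x+1) from each egg's count x and take group means. Accept the experiment only if the water mean is at most two standard deviations above its historical mean, and the positive control is at most two below its own. A signal is either a treated mean more than four standard deviations above the historical solvent mean, or P < 0.05 in a one-sided umbrella Williams test. Verify that it lies beyond the historical range and shows dose dependence or reproducibility.

Don't swap in repeat treatments on days 8, 9 and 10. You may get more salt in overall, but better detection has not been shown.

Be frank with the client that day-9 dosing has a small evidence base. Comparing your two survival curves will tell you how much extra dose it actually bought.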